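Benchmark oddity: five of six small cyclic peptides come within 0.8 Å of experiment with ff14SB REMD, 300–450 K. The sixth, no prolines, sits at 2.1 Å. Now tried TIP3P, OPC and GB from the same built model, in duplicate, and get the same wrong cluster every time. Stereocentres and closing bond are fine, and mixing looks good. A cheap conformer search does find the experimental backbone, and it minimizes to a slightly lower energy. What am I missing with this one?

My bet is a kinetic trap inherited from your built model. Leaving a ring conformation can require neighbouring psi angles to flip together, and with ff14SB, 450 K may be too cool. Every run can then share the trap, regardless of solvent or good replica mixing.

To check, compare phi, psi and every omega, including the closing bond, in the experimental structure, built model, wrong cluster and search hit. Plot those that differ through the replicas, looking for absent or one-way transitions. Rerun from the search hit, without trans restraints. If each start stays in its own basin, sampling is the problem.

If the omegas match, raise only the temperature ceiling until crossings recur, keeping amide isomers intact, and see whether the cluster shrinks at 300 K. Separately, try simulated tempering or, diagnostically, Amber96 psi parameters.

If they differ, which is possible without proline in strained or N-methylated rings, use Hamiltonian exchange with lowered omega barriers, or bias that torsion, and confirm repeated flips.

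Suspect ff14SB's equilibrium preferences only if the cluster dominates despite reversible crossings. A slightly lower minimized energy says little about free energy. Then try RSFF2, or ff19SB with OPC, and check whether the experimental conformation depends on crystal packing or a different solvent.

For a fair benchmark, apply any revised protocol to all six.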